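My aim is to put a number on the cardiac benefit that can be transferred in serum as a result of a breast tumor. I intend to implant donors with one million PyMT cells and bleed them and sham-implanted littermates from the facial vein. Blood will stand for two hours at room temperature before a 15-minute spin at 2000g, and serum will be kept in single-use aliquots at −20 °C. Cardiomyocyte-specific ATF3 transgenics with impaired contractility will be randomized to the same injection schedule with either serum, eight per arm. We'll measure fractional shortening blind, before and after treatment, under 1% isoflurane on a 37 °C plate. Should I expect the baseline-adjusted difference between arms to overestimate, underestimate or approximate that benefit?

The comparison turns on what differs between the two sera. Two hours of clotting releases platelet products such as serotonin, TGF-β and PDGF, and these, ordinary serum proteins or the injections themselves could conceivably shift fractional shortening. To bias your estimate, though, they would have to act unequally in the two arms for a reason unrelated to the tumor. Here both sera come from littermates that underwent an implantation, both are collected and stored alike, and recipients follow the same schedule. Any general effect of serum or injection therefore subtracts out. If the tumor changes what platelets release during clotting, that is part of the tumor-dependent activity of serum that you set out to measure.

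The remaining steps support the comparison. Single-use aliquots avoid repeated thawing, and −20 °C is reasonable for short-term storage. Randomization and baseline adjustment handle differences in starting function, while disease progression and regression to the mean affect both arms. Blinded imaging under the same light anesthesia and warming gives neither arm an advantage. Eight mice per arm limits precision without pushing the estimate in either direction, so regress final fractional shortening on treatment and baseline, and report the treatment effect with its confidence interval.

You should expect that difference to approximate the tumor-induced, serum-transferable benefit for the dose and schedule you use.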